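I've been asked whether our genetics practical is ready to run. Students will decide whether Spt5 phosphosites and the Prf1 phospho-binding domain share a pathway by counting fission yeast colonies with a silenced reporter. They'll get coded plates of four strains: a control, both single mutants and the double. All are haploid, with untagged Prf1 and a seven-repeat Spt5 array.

Biased counting is the obvious concern in a class, but the plates are coded.

What bothers me is that all four strains share an engineered scaffold. A background change can leave controls looking normal while stripping away protection against a combined defect, so sharing it doesn't cancel it.

Native Spt5 has eighteen repeats. With seven, this double mutant silences the reporter in roughly three quarters of colonies, whereas at full length it stays near the low single-mutant level. The students would count correctly and conclude, wrongly, that there are two pathways.

So it isn't ready. The short array is a third mutation, although its control looks wild-type and the phosphosite mutant alone behaves similarly at either length. I need an endogenous eighteen-repeat allele with every phosphosite substituted, made by gene synthesis. Then I'll supply the four genotypes at both lengths, have the class pool counts from replicate cultures, and ask them to assign the pathway from the eighteen-repeat set.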